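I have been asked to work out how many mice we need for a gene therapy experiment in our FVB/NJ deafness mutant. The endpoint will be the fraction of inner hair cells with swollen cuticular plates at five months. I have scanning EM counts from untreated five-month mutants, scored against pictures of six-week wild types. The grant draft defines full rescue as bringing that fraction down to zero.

I can't calculate group sizes until I know what full rescue would look like. Healthy FVB/NJ plates can grow and acquire a knob by about four months, so even cured mice might fail our six-week standard. Assuming zero could exaggerate the achievable effect and leave us with too few animals. I'll image five-month wild types at the same cochlear position, reset the criteria from them, and rescore. For doubtful bulges, I'll request transmission EM, since normal older plates stay uniformly dense inside. The corrected gap between genotypes then sets the largest benefit I can plan for.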